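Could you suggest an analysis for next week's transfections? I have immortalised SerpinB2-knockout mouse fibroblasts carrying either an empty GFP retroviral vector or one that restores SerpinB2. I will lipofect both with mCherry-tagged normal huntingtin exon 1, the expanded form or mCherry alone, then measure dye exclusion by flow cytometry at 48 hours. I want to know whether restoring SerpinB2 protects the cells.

Give each line extra wells containing transfection reagent without DNA. For all three plasmids, divide viability by the mean viability of that line's reagent-only wells, counting floating cells too.

You need this baseline because mCherry alone is toxic to knockout cells carrying the empty vector, while restored cells tolerate it. Normal huntingtin also harms the knockout. Dividing by either would cancel the toxicity it shares with expanded huntingtin and conceal the rescue of that toxicity. Plot all three normalised values for both lines, and judge protection from those.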